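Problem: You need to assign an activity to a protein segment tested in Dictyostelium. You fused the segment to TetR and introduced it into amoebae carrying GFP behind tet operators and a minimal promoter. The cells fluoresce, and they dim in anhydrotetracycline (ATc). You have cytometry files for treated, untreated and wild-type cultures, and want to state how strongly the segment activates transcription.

Remedy: Add a strain expressing TetR without the segment. ATc releases the entire fusion, so the dimming includes anything TetR drives unaided. That baseline occurs with one Plasmodium berghei reporter and needs measuring in amoebae. Make both strains single-copy, with matching locus, promoters, reporter and protein levels. From untreated means, calculate (fusion − wild type) / (TetR-only − wild type), or fusion minus TetR-only if the denominator approaches zero. Credit the segment only for a significant excess across independent experiments. Until then, report repressible expression with the segment's contribution undetermined.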